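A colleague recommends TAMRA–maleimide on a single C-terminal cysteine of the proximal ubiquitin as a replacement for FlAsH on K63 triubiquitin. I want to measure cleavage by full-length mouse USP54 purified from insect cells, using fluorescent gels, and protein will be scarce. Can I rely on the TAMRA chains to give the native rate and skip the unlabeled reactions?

TAMRA is a sensible choice, but keep the unlabeled reactions. Your colleague's concern is sound: FlAsH labeling depresses cleavage of K63 trimers by the USP54 catalytic domain, so the measured activity is too low. That domain does cut the TAMRA version, as does USP53. This makes it a usable substrate, but I would not promise native rates, or even an advantage over FlAsH in a matched assay. Your full-length mouse protein might also respond differently to either dye.

After labeling, quench the chains and remove excess TAMRA by dialysis and gel filtration. Then prepare three small reactions containing TAMRA trimer, the undyed cysteine-bearing trimer, or native trimer. Use a common buffer and equal concentrations, starting from the catalytic domain's 300 nM enzyme and 3 µM substrate. Follow them over time on a Coomassie gel.

Three 50 µL reactions cost only 45 pmol of enzyme, and compensating for a poor substrate throughout a project could cost far more. Spend your first aliquot on this comparison. Adopt TAMRA if the rates are close, and otherwise take your rates from native chains.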